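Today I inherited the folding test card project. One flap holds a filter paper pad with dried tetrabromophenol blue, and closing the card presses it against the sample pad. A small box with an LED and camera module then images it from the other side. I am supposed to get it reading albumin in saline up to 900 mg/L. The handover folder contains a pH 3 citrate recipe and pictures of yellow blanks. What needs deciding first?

Those yellow blanks tell me little about sensitivity. Folded or not, this is dye dried on paper, so pH 4 could give me double or triple the slope of the inherited recipe. That expectation is thinly supported, and I should test it in our reader.

I'll dry 100 mM citrate at pH 3, 4 and 5, add 5 mM dye separately, and compare triplicate red-channel curves at 15 minutes in one sitting. Slope and linearity will decide. Afterwards I'll vary the citrate, since too much dulls the response and too little may cut my range short.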